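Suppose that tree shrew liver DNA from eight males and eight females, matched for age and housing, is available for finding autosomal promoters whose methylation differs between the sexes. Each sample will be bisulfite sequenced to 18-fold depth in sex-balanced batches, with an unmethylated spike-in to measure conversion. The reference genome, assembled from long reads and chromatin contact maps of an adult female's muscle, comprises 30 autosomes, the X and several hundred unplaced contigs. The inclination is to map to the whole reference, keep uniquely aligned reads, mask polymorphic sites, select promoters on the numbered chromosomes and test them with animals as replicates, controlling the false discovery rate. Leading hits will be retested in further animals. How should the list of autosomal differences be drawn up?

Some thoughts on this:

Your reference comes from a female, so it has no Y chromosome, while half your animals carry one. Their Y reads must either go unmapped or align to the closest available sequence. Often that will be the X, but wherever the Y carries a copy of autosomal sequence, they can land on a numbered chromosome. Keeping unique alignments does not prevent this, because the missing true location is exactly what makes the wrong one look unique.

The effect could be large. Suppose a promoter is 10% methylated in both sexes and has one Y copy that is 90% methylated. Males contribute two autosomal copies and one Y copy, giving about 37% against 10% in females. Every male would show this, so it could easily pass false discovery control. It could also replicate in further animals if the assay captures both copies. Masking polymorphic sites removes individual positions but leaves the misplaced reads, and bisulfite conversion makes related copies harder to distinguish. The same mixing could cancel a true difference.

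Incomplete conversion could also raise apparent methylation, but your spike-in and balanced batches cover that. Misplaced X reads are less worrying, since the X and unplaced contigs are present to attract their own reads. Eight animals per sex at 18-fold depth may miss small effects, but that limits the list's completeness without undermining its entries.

How much of your list could stray Y reads actually reach? They would need to come from a segment similar enough to an autosomal promoter to pass the alignment filters, so any problem should be confined to particular loci. A copy contributing enough reads to shift methylation substantially should also leave traces in the data you are already collecting, such as roughly 1.5-fold male coverage or variants found only in males.

Could the chromosome labels themselves conceal Y sequence? Here the female reference protects you. The animal had no Y, so none could have been joined to an autosome during assembly, and long reads with contact maps give good grounds to trust the numbered chromosomes.

Go ahead as planned, mapping to the whole reference and testing promoters on the numbered chromosomes with animals as replicates and false discovery control. As routine quality control, inspect the leading hits for unequal coverage or male-only variants in the unmasked alignments before retesting them in further animals. I am confident that this will give you a sound list of the larger autosomal differences.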